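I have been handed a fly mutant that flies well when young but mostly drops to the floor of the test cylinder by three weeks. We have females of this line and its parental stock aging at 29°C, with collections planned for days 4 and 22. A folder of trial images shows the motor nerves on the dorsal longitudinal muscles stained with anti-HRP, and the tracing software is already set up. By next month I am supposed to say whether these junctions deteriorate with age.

My first instinct is to look for shorter branches. But HRP shows neuronal membrane with or without intact synapses, and in mutants like this, failing arbors often hold their length or grow. I could trace perfectly and wrongly call the line healthy.

What I need is the share of boutons that keep their synaptic proteins, so I'll add Synapsin and dPak antibodies at both collections. I'll image the same patch of one fiber to a fixed depth and mark boutons using only HRP, since picking them by Synapsin would skip those that have lost it. With thresholds fixed from young controls, each marker's score is 100 × positive boutons / all boutons.

The parental stock ages too, so I'll test the genotype-by-age interaction. I'll still record bouton counts and length, allowing for change in either direction. A steeper marker decline in the mutant would support a maintenance defect even with longer branches. It wouldn't prove functional failure, and I'll want flight scores at both ages. Published evidence is thin, so I'll pilot the stain first.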